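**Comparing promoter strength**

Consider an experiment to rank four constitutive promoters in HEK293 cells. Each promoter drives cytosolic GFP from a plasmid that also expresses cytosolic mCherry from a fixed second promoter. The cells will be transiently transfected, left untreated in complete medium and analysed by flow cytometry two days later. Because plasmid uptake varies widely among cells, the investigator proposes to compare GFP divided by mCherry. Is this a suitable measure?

A ratio removes any proportional change common to its two signals, so its suitability depends on whether that change is of interest. With the autophagy reporter mCherry-GFP-LC3, it can be. A few hours of starvation can lower both colours through a lysosome-dependent process, leaving little response in the ratio. Laboratories differ in seeing this, and users of that reporter should check both channels in fed and starved cells, with and without bafilomycin A1.

In the promoter comparison, neither protein is targeted to lysosomes, and the cells receive no treatment. What the colours share is plasmid dose, since a cell that takes up more DNA makes more of both proteins. This is exactly the variation that needs removing, and GFP alone would confuse promoter strength with transfection efficiency.

Gate on live, single, mCherry-positive cells within the detectors' linear range. Compensate with single-colour controls, subtract background and calculate GFP/mCherry for each cell. Take the median for each independent transfection, and rank the four promoters by that ratio as proposed.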